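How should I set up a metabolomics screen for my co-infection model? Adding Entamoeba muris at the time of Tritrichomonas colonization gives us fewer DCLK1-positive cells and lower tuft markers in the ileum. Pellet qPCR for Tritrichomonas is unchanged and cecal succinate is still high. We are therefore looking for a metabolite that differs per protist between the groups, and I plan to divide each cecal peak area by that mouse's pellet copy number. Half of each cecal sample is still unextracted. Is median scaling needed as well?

**Best answer**

Pellet copy numbers come from whatever the mouse happens to shed, which may underrepresent protists living in mucus. The resident cecal population can therefore decline with no visible change in pellets. Dividing by pellet copies could then make an ordinary loss of protists look like altered metabolism per protist, and median scaling will not repair that denominator.

Take about 150 mg of each remaining cecal sample, extract DNA, and measure Tritrichomonas ribosomal copies against an amplicon standard curve. Cecal copies are the measure that tracks ileal tuft transcripts. High succinate does not show that burden is intact, since it can persist despite a weaker response, and ileal contents amplify too erratically to substitute.

Next, fit tuft expression against cecal burden, group and sex. A shared line favors burden as the explanation, whereas a group gap at similar burdens gives your screen something additional to explain. Use cecal burden as a covariate for the metabolites too. This relationship rests on limited, correlational evidence, so check it by plotting expression against both sample types.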